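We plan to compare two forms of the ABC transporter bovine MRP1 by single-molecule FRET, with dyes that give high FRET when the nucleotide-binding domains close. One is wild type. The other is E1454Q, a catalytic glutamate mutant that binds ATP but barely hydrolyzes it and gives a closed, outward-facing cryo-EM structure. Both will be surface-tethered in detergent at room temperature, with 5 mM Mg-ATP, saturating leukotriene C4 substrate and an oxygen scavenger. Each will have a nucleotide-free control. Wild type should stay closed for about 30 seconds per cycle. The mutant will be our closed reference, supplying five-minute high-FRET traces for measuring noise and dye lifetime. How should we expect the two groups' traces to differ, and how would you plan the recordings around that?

The natural expectation is that wild type alternates between FRET levels while E1454Q stays high until a dye bleaches. This depends on hydrolysis setting the length of the closed state, which none of the stated facts establishes. A cryo-EM structure shows a well-populated conformation without giving its lifetime. A molecule that closes for 30 seconds and opens for two would be about 94% closed and could yield the same structure.

Suppose instead that wild type hydrolyzes soon after closing, then waits for a slow rearrangement that separates the domains. The mutant could cross a similar barrier with ATP intact, since closure driven by binding is reversible. It would then barely consume ATP while opening nearly as often as wild type.

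Against this, glutamate substitutions are known to prolong closure greatly in some ABC proteins, and intact ATP should stabilize the dimer. However, uninterrupted five-minute traces demand a great deal. Even a tenfold increase in mean dwell, to 300 seconds, would leave only about 37% of molecules closed throughout, before any bleaching. ATP shortage is implausible at 5 mM, and saturating leukotriene should speed reclosure, but neither prevents opening.

The better prediction is therefore that both groups will be mostly high FRET, with visible excursions to low FRET. Reopening in many mutant traces seems likely. Closed dwells within a few fold of wild type are the best guess, though that magnitude is much less certain. The practical risk is that real openings would be scored as blinking or acceptor bleaching, inflating the noise, shortening the apparent dye lifetime and distorting the correction applied to wild type.

Record both proteins as kinetic samples under identical settings, with frames fast enough to catch openings of about a second and the nucleotide-free controls defining the open level. Interleave brief direct excitation of the acceptor, so that an open molecule can be distinguished from a dark dye and dye lifetime measured independently of conformation. Take noise only from within verified closed dwells, and treat the mutant's closed lifetime as a result to be measured.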